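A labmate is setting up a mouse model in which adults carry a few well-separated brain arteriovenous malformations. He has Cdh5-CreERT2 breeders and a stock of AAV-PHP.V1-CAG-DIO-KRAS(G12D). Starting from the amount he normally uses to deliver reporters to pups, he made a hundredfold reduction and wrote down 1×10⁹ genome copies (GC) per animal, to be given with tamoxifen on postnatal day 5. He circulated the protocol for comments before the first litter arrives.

The proposed dose is about thirty times too high. Reporter doses are designed to reach as many cells as possible, whereas each malformation grows from a rare initiating event. Even a hundredfold cut therefore leaves him with close to 60 lesions per brain and reduced survival. I recommend these revisions.

1. Derive the dose from the desired count. The mean number of lesions is approximately dose/(1.6×10⁷ GC), which makes **3×10⁷ GC per pup** the starting point for about two.

2. Test the actual lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, scoring lesion number, spacing and survival to the intended age. The proportionality is only thinly supported, and facilities' titres disagree.

3. Prepare 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68. For a 1×10¹³ GC/mL stock, dilute 1:100, then 1:10, and finally combine three parts with seven parts diluent.

4. Anaesthetise the pups at P5 and inject 10 µL retro-orbitally. Give 100 µg tamoxifen in corn oil subcutaneously in that same session. Cre-positive controls should receive empty vector and tamoxifen.

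5. Divide the number of brains required by both the survival fraction and the fraction with suitable lesions. With Poisson counts averaging 1.9, about 85% have one or more. If 80% survive, eight such brains take about 12 Cre-positive pups. Add spares, and replace these assumptions with pilot values.

6. Search the entire brain, since lesions appear anywhere and may span only 300–500 µm. Verify feeding arteries and draining veins in a subset by latex infusion and clearing, and check the spleen and spinal cord for bleeding.

If he sees dozens of lesions or deaths near weaning, he should lower the dose at least tenfold. Any change of injection age, capsid, promoter or mouse background calls for fresh calibration. His write-up should acknowledge that viral KRAS overexpression may capture only part of the human disease.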